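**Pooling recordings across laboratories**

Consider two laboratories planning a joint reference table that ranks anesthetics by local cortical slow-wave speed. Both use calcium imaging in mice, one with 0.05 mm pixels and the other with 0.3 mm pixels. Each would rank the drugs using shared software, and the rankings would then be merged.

Coarsen the finer movies step by step to 0.3 mm before merging anything. At each step, rescale the clustering, identify waves again, and chart every drug's speed and planarity. Spacing alone can reorder anesthetics, even under shared software. Evidence for this is sparse, and the chart tests it locally. Large pixels can also make waves look more planar, so planarity certifies nothing, while small pixels are not necessarily more accurate. Pool only at matched spacing, after checking doses and strains. Enter each ranking with the spacings over which it holds.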